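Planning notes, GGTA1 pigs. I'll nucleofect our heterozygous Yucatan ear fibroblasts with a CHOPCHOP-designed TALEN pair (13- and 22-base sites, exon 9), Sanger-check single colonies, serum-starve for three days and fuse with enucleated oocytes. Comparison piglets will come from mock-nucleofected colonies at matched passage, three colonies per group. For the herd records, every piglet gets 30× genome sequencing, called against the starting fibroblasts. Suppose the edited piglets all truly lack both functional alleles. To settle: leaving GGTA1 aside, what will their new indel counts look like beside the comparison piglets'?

The obvious difference between your groups is nuclease exposure, so off-target cutting deserves a look. A 13-base site alone will recur many times in the pig genome, and TALENs tolerate some mismatches. Efficient cleavage, though, needs two monomers bound in the right orientation and spacing, which is rare even allowing for homodimers. To shift the genome-wide count, the pair would have to leave tens of indels in each founding cell. With transient expression, zero to a few is much more likely.

The other question is whether the background really cancels. Each colony carries mutations that its founder acquired in the ear or in culture. These are too rare to see in the bulk fibroblasts, but become heterozygous throughout a cloned piglet and get called as new. That would mislead against naturally bred pigs, but your comparison animals share the nucleofection, passage number, single-cell bottleneck and nuclear transfer. Picking edited colonies adds no extra bottleneck, and there is little reason for GGTA1 loss to alter DNA repair. The background should therefore match on average, although littermates from one colony will share much of theirs.

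I expect similar, overlapping indel counts in the two groups. Both will carry new indels, roughly tens to a few hundred per piglet depending on filtering, with more variation between colonies than the TALENs contribute. Three colonies per group cannot exclude an individual off-target edit from totals alone, so inspect predicted paired sites in the reads you will already have. The comparison is sound as planned.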